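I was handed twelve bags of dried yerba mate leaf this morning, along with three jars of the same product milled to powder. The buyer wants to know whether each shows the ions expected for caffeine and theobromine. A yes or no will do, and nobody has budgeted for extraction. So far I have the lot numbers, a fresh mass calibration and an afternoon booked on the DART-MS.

The powder would obviously blow into the inlet. Could I just hold the leaves in forceps? No, because dry leaf can scorch and shed in hot gas, and lodged fragments could make later lots look positive. Both need wrapping in something porous that holds solids and passes desorbed compounds.

With gloves on, I'll fold 7 cm cellulose filter discs in half twice. Each cone gets 10 mg of leaf or 20 mg of powder in its tip. I'll clamp it shut without glue or staples and fix the tip on the gas axis, keeping the height constant and the holder outside the stream. The source goes 3 cm from the inlet.

I'll start with 30 seconds in positive mode and helium at 3 L/min. Leaf gets 350 °C and a 50 V grid, while powder gets 200 °C and 350 V.

Paper may cost signal, so I'll adjust height and temperature until the weaker target exceeds a signal-to-noise ratio of 3 in triplicate. Empty cones will run at both settings and after strong lots.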